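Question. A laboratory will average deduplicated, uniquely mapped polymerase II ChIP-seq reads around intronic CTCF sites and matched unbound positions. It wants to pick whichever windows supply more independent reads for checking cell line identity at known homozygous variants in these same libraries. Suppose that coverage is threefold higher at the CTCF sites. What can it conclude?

Model answer. Amplified copies could exaggerate the depth, but duplicates are removed. The windows do differ in chromatin structure, and a measurement with two contributors can mislead when credited to only one. Slow-growing yeast, for example, gain little volume before committing to division, and so seem to commit early. Likewise, CTCF sites can yield two to three times more DNA before immunoprecipitation, probably through accessibility, and so mimic polymerase binding.

That error requires reads to stand for occupancy. Here the reads themselves are what is wanted, and a fragment reports its genotype however it reached the library. The laboratory can conclude that the CTCF windows supply about three times the depth on average, and should go ahead with its identity check there.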